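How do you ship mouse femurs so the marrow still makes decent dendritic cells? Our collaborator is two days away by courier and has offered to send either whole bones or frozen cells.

Ask for whole bones, shipped cold but never frozen. Marrow usually makes good dendritic cells after two days, though the yield may be somewhat lower.

Have your collaborator dissect femurs and tibias on the day of dispatch, remove the muscle and leave both ends intact. They should go in a full, sealed tube of cold RPMI with 2 to 10% FBS and penicillin/streptomycin, one mouse per tube. Use an insulated box with refrigerated gel packs, wrapping the tubes so they can't touch anything frozen. Send on Monday or Tuesday, with an extra mouse's bones if possible.

Process them on arrival. Dip the intact bones in 70% ethanol for about 30 seconds, rinse in PBS, then cut and flush. Plate by live cell count with your usual GM-CSF (typically 20 ng/ml) or Flt3L.

Frozen marrow is better if customs delays are likely or you can't start that day. Have it frozen slowly at about 10 to 20 million cells per vial in 90% FBS with 10% DMSO, and shipped with five days' worth of dry ice. Thaw quickly, wash out the DMSO and expect some loss. Marrow generally recovers better than differentiated DCs.

Either way, have control marrow shipped identically, and ask them to freeze a few backup vials in case the parcel goes astray.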